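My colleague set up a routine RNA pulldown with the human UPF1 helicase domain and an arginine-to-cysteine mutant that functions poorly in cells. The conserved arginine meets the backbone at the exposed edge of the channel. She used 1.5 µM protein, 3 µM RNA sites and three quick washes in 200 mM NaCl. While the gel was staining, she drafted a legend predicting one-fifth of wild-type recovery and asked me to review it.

The experiment is reasonable, but the legend should predict similar or slightly reduced recovery. Most of the interface is untouched, and micromolar reagents can conceal a substantial defect in a nanomolar binder.

She can see this by entering total protein P and sites R into f = [S − sqrt(S² − 4PR)] / (2P), with S = P + R + Kd. An illustrative Kd of 30 nM gives 98% bound, while 300 nM gives 85%. Reaching one-fifth would take a far greater affinity loss or much faster escape during washing. She cannot assume that 200 mM salt provides either.

The cellular defect does not rescue her estimate, since an exposed arginine may also help bind another protein. She should test partner binding and include a serine mutant in case the cysteine forms disulfides.

Support for my expectation is limited, and findings elsewhere vary. Before finalizing the legend, she should quantify both lanes against input and measure association and dissociation by biolayer interferometry. Matching bands alone would show only that binding persists.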